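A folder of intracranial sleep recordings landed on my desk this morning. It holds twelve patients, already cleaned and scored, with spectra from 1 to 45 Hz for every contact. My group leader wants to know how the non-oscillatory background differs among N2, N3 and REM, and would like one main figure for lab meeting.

My figure should show knee frequency. I will fit peaks plus log10 P = b − log10(k + f^χ) and plot k^(1/χ) by stage for each patient, expecting a clear dip in N3.

Plotting χ alone would probably give three overlapping clouds. Broadband lines are steepest in N3, and 30–45 Hz lines often in REM, but χ inherits neither pattern. An earlier bend tilts a line without any change in χ. That expectation is provisional, so I will fix an equivalence margin first and test the exponents against it.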